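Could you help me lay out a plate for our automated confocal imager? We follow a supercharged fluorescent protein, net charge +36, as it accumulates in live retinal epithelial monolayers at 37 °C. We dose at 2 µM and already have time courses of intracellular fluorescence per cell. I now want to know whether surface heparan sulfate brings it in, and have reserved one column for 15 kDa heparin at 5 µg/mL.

Give heparin most of the plate. A single column assumes that bound protein stays outside, so that heparin can only dim the cells. However, long chains with too few sites for the protein can collect it into micrometre-sized particles. Cells appear to endocytose these readily and may become several times brighter.

1. Work out R, the molar ratio of protein to chains. Dividing 5 µg/mL by 15 kDa gives 0.33 µM chains, so R is 6.

2. Find n, the proteins bound per chain, preferably by calorimetry. Failing that, divide the chain's roughly 70 negative charges by 36, giving about 2. Your protein exceeds the sites about threefold.

3. Image wells containing 0, 1.5, 5, 15, 45 and 135 µg/mL. This step matters most, because low doses can enhance or inhibit, and laboratories disagree for unknown reasons. R equals n near 15 µg/mL. Use 45 µg/mL upward, where R is at most n/3, for competition. Locate any crossover before allocating replicates.

4. Measure dynamic light scattering on the protein alone and with 5 and 135 µg/mL in your imaging medium, since serum may shift the thresholds. Dose cells without filtering or spinning the mixtures.

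5. Incubate a second plate at 4 °C with and without any enhancing dose. Cold stops endocytosis and lowers baseline entry, so compare within that plate. Heparin should now inhibit whatever direct translocation remains.

6. Substitute a 20-sugar heparin fragment at 37 °C. If it does not aggregate the protein, expect no brightening.

An increase that accompanies particles, reverses on cooling and vanishes with the fragment can be assigned to aggregate endocytosis, although that mechanism is inferred. It leaves heparan sulfate dependence open, so include heparinase-treated wells. Your per-cell intensity also counts endosomes, so brighter cells need not contain more cytosolic protein.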